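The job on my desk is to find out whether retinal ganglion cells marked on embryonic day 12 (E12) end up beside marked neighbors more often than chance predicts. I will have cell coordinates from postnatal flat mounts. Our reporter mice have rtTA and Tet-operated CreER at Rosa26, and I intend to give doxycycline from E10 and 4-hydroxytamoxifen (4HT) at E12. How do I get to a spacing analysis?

First I need cells whose labeling I can date. Doxycycline started after about E5 leaves these retinas nearly or wholly unlabeled, even with high 4HT, so E10 is out. Starting by conception allows recombination without 4HT, undermining my E12 date.

I will count from the plug, start at E2–E4 and inject at E12. Labeling there is dose-dependent and sometimes absent, so I will pilot start dates at fixed doses, each with doxycycline-only litters. I will analyze spacing only from a regimen with usable counts and blank controls, without assuming that a cluster is one event.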